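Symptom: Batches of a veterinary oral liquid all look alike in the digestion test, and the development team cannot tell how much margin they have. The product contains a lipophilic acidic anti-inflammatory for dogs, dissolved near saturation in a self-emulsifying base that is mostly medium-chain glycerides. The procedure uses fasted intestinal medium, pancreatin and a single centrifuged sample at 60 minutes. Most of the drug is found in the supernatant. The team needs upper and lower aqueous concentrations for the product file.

Likely cause: The sample may be taken after the drug has recovered from its lowest level. With this kind of base, aqueous drug is often highest before digestion, since fine droplets remain suspended through a benchtop spin. Soon after enzyme addition, much of it can pass into a dense oil and precipitate. Part returns over the hour, so a good final reading does not establish the lower limit.

Remedy: Change the sampling times first, because better assay precision cannot reveal a dip that was never sampled.

1. Map one batch at its normal loading and enzyme activity. Withdraw small portions during dispersion and after 5, 10, 15, 30 and 60 minutes of digestion. Include an earlier time if the file needs the exact minimum.
2. For the upper value, sample as dispersion ends, before pancreatin goes in.
3. For the lower value, sample at the mapped minimum. If mapping is impractical, use about 5 minutes of digestion. Mix with lipase inhibitor without delay.
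4. Apply one centrifuge setting throughout, for example 9,800 g at 37 °C for 15 minutes. Leave behind both the pellet and the oily layer resting on it.
5. Measure total drug in an uncentrifuged portion. Correct for dilution by enzyme and titrant, then calculate percent aqueous as 100 × aqueous / total. Compare different product strengths by absolute concentration.
6. Verify that the upper value approaches the total and that the lower is clearly smaller. If either check fails, re-examine the whole profile instead of reassigning the samples.

Limits: The supporting evidence covers a single acid and its salts. Repeat the mapping for each new active, long-chain oil or fed medium. Surfactant-rich bases may show only a slight fall, and heavily loaded lipophilic salts may separate during dispersion. The reported range includes drug held in micelles and droplets, so it need not predict absorption in the dog.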